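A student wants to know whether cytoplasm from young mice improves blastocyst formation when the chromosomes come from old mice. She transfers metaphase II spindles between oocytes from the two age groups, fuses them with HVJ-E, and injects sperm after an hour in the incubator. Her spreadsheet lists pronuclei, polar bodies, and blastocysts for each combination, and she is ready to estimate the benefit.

Normal zygotes require meiosis to resume when sperm arrives. Aspiration and fusion, even with HVJ-E, can trigger it earlier, and waiting lets it advance. Her counts may therefore mix cytoplasmic effects with premature activation.

It follows that sperm should arrive first. She should inject intact recipients, immediately exchange spindles in low cytochalasin B (2.5 µM), fuse promptly, and wash. The fraction of reconstructions with two pronuclei and a second polar body can then approach ICSI-only levels. Since laboratories report mixed results, she should compare both orders before estimating any benefit.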